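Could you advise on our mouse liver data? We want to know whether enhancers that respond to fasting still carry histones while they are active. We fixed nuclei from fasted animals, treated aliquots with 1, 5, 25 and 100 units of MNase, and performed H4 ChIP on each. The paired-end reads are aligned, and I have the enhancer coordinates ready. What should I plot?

Plot the 1-unit digest's fragments shorter than 140 bp, as counts per million of those short fragments alone. Fragile nucleosomes are already cut internally at that dose, so their enhancers would look empty in a nucleosome-sized track, and intact particles would swamp them in an unfiltered one. Process the other doses identically. A short-fragment peak that fills the mononucleosome gap and weakens toward 100 units supports an unstable histone-containing particle. Support for this comes mainly from fly and yeast promoters, so verify both features at your enhancers.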